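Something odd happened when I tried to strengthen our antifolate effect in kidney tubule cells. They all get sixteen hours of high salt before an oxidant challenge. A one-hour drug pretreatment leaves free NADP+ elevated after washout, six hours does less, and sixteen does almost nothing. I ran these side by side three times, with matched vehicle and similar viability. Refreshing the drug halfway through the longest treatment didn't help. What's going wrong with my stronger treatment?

Probably nothing is going wrong, but longer treatment can erase this signal. Stress may enlarge the NADP pool while recruiting folate metabolism to reduce it, so late inhibition leaves the extra NADP+ oxidised. Prolonged methotrexate, if that's your drug, can also inhibit NAD kinase, so the extra NADP+ may never form. The failed refresh argues against drug decay.

Keep the sixteen hours of salt, use the one-hour treatment, and titrate concentration if you want a bigger effect. The kinase explanation is tentative and comes from beta cells, so measure total NADP+ plus NADPH in extracts. It predicts a salt-induced rise that survives one hour of drug but not sixteen.

The cells could also compensate using another source, most likely the pentose phosphate pathway. Compare vehicle, one-hour and sixteen-hour treatments, all ending together, with and without a partial dose of G6PDi-1 for the last 30 minutes. Try 5 to 50 µM first to find a dose that barely affects vehicle cells. Disproportionately poor recovery in the sixteen-hour group would support rerouting.

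The next possibility is that prolonged treatment prevents the salt response or slows growth, reducing NADPH demand. Check a salt-induced gene such as AKR1B1, and compare baseline and peak sensor signals. Adding hypoxanthine and thymidine, around 100 and 16 µM, tests whether nucleotide depletion is responsible.

Less likely, the cells escape inhibition through efflux or increased target levels. Give the sixteen-hour group a fresh, higher dose for the final hour, and suspect escape if the effect returns. If these tests are ambiguous, deuterated glucose and serine tracing can assess the NADPH sources more directly.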